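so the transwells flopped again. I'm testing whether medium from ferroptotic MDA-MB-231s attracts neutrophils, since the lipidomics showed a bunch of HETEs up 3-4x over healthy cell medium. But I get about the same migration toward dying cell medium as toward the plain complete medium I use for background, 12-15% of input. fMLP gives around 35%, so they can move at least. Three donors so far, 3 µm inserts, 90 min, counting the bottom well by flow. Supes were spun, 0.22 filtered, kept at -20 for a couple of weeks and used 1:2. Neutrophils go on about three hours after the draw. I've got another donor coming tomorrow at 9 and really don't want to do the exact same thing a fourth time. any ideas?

Check today whether your lipidomics included medium without cells. Serum contains HETEs that healthy cells can consume and dying cells leave behind, so your 3-4x rise may only reach plain medium levels, which would fit the equal migration. If that control is missing, submit medium incubated without cells alongside both supernatants. Only HETEs above both controls count as released.

Serum could also be masking a real signal. A background of 12-15% is high, serum attracts neutrophils itself, and albumin binds HETEs. Tomorrow, suspend the neutrophils in HBSS or RPMI with 0.1% fatty acid free BSA, and make fresh supernatant in the same thing, which also removes the serum HETEs.

If you have cells ready, induce today or early tomorrow according to your usual timing, wash before they rupture, and collect for two to three hours in a small volume. Washing also reduces inducer carryover. Check that they still die, and treat healthy cells identically.

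The next suspect is lost activity, since oxidised lipids keep poorly at -20 and stick to filters. Just spin the fresh supernatant, keep it on ice, and warm it before loading. Try it neat, 1:3 and 1:10, because you may be at the wrong dose.

In duplicate, run those alongside BSA medium, complete medium, healthy supernatant, your old supernatant, fMLP, and fMLP mixed into dying cell supernatant. Add 10 nM LTB4 as a lipid positive control if you have it. Read at 45 to 60 minutes to limit random migration, and load the neutrophils sooner if you can. Add EDTA before collecting with counting beads, as migrated cells stick.

If BSA medium gives much less migration than complete medium, serum was raising the floor. If supernatant suppresses the fMLP response, something in it is inhibitory, so test inducer alone next. If fresh material isn't possible by 9, these controls still make the donor worthwhile.

If background is low and fresh supernatant still does nothing, the negative may be real. Check which HETEs rose and their absolute concentrations, since most are weak attractants compared with LTB4 or 5-oxo-ETE, then try a concentrated lipid extract if they exceed plain medium.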